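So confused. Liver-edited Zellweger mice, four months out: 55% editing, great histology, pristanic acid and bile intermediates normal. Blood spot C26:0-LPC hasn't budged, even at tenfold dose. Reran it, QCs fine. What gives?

Your editing probably worked. Pristanic acid and bile intermediates track liver correction, but C26:0-LPC can stay at untreated levels for months, even in liver whose total C26:0 has normalized. Why is uncertain, but this small pool has its own turnover, and unedited tissues may supply it. Blood spots also contain red cells from unedited marrow. More liver dosing is unlikely to help.

I'd check these in order, alongside untreated and wild-type controls:

1. Measure total liver C26:0 and C26:0/C22:0 after hydrolysis, and blot for ABCD3. Recovery supports rescue even if liver C26:0-LPC stays high.
2. Only if those remain abnormal, measure editing and C26:0 oxidation in isolated hepatocytes.
3. To exclude masking by red cells, measure C26:0-LPC in plasma and washed cells separately, spinning promptly and avoiding hemolysis. Expect both to stay high.

Meanwhile, base dose decisions on bile intermediates and pristanic acid. Keep tracking C26:0-LPC, since we don't know whether its persistence is permanent or harmful.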